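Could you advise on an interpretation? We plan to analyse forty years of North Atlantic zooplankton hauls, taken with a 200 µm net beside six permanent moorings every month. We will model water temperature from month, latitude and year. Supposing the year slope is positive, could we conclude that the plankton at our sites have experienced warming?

A long record from ships raises the question of whether early and late observations describe the same place. If the view slides, a difference between places passes for change over time. In growing minipigs, labelled brain sites can seem to vanish because the skull opening no longer frames them.

At sea, plankton recorder locations show cooling in the warming North Atlantic Drift, even after adjustment for latitude and month, probably because routes move. Records like that need the same model fitted to sampled cells and to the full regional grid.

That problem requires sampling positions to change, however, and your moorings hold them still. Every year contains the same six places and twelve months. Fit your model as planned and report the slope with its interval. If it is clearly positive, you can conclude that your sites have warmed.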